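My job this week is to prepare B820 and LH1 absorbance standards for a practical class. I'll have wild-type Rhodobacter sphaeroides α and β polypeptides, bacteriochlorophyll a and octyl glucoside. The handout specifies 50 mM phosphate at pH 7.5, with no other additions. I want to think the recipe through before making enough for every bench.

That buffer comes to about 0.12 M ionic strength, which would worry me if I were testing an engineered antenna for calcium dependence. The version with Thermochromatium tepidum C-termini assembles only weakly without calcium near 0.02 M, and can give no calcium-free signal by 0.06 M. Calcium then seems indispensable when it merely helps. Phosphate would also precipitate the calcium being tested.

These chains, however, are wild type, and the handout adds no calcium. They can form B820 and LH1 just as well in phosphate as in low-salt Tris, and there is no calcium to precipitate. Changing the class buffer would gain me nothing.

I'll combine the two polypeptides with pigment at 0.9% octyl glucoside, dilute to 0.75% and then 0.64%, and follow the absorbance near 820 nm. After recording the subunit spectrum, I'll cool the mixture to 4 °C and record LH1. I'm making the standards in phosphate, as written.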